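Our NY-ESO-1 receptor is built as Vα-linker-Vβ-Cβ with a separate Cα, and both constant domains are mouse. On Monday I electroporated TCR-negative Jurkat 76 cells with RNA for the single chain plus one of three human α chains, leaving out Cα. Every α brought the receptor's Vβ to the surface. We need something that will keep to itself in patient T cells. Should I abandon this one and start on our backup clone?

Keep it for now, because nearly any α rescues such a construct when nothing competes. Repeat with a full-length, nonparental β from another Vβ family and see how much of your receptor's Vβ staining remains. Then include Cα as well and check that multimer binding stays strong.

Also make a CDR3α point mutant that reaches the surface with Cα but loses binding. Any binding restored by intact parental α demonstrates true Vα replacement. Consider the backup only if mispairing exceeds background and replicate variation with β and Cα competing.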